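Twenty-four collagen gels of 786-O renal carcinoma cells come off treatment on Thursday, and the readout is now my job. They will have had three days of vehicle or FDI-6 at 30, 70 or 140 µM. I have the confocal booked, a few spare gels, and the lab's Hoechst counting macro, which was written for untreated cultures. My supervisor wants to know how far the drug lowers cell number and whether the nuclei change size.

The macro will only find cells whose nuclei stain. Near my top dose, FDI-6 can leave roughly half the cells without a Hoechst-visible nucleus, while ethidium marks few of them. I would report those cells as gone and measure nuclei only in the remainder. Fragments would push the count back up by an unknown amount. I therefore have to start from cell bodies and treat nuclear condition as a result.

1. I'll give the live gels 30 minutes in 2 µM calcein-AM plus 4 µM ethidium homodimer-1, adding Hoechst 33342 to 5 µg/mL with 8 minutes left. I'll record transmitted light for dim bodies.
2. I'll segment calcein without any nuclear seed, keeping thin and protruding shapes. Ethidium-positive dead cells get added, and bodies visible only in transmitted light get flagged.
3. Each body becomes one row. Clusters I cannot separate go into a colony table with their number and size, since their nuclei won't give a trustworthy count.
4. I'll segment DNA separately, match pieces to enclosing bodies, and log fragment count, total nuclear size and status as intact, fragmented or undetectable. Undetectable nuclei get missing size and shape, because zeros would distort the mean.
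5. Thresholds will come from background and depth-matched vehicle cells. I'll look at the 140 µM gels before deciding what counts as debris.
6. Per gel, I'll report total cells, the fragmented fraction and f = cells with no detectable nucleus / all cells. Every nuclear size plot will carry f, since it represents only 1 − f of the cells.

A colleague can count bodies blind at each dose. I'll confirm that vehicle f is near zero, scroll whole stacks for missed nuclei, and image a treated spare without dyes.

Another spare gets fixed for lamin staining, because quenching or altered dye transport could also explain dark nuclei. I won't claim that calcein-positive cells can still divide.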